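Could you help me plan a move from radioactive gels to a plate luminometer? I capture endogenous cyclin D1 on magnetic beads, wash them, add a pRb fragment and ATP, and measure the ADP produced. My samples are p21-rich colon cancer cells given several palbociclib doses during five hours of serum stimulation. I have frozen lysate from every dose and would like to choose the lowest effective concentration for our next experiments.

A quick dose curve from those beads could label an effective concentration inactive. Washing should remove palbociclib whichever detector you use. The drug also seems to leave active CDK4 without p21, and cyclin D1 beads still collect that kinase.

Choose your concentration by blotting whole lysates for phospho-T826 pRb and dividing by total pRb. Then run cyclin D1, cyclin D3 and p21 beads side by side from each lysate, with control IgG for background. Divide the corrected luminescence by recovered CDK4, and report the CDK4, cyclin and p21 amounts as well. For T172, use two-dimensional gels and divide the most acidic CDK4 form by the total.

At a working dose, expect activity and phosphorylation to survive on cyclin beads and drop on p21 beads. Keep both captures even if most untreated complexes contain p21, because they stop being interchangeable after treatment. Persistent luminescence is no reason to add more drug.

This redistribution is inferred from qualitative work in one line. Check yours by removing p21 first and seeing whether cyclin D1 beads still recover the activity.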